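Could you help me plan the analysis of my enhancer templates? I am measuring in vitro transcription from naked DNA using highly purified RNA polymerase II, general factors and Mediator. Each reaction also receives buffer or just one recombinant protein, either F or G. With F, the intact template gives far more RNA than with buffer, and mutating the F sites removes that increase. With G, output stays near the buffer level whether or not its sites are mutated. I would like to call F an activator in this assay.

Yes, that reading is sound. Lost expression after site mutation is ambiguous when a second factor is present and could be repressing once the first can no longer bind. That situation calls for a double mutant. Your F reactions contain defined components and no G, so F has no repression by G to relieve. You can proceed with the templates you have.

1. Run intact and mutant templates side by side with equal DNA amounts, including buffer controls and independent replicates.

2. Normalize each transcript signal to a recovery standard added when you stop the reaction, keeping detection within its linear range.

3. For each template, divide the signal with protein by the signal with buffer. Report that fold stimulation with its uncertainty.

4. Titrate F, and confirm that the site mutations leave basal transcription intact.

Describe F as activating transcription through its sites in this reconstituted system. Describe G as having no detectable effect alone under these conditions. Their roles in cells, where they may meet each other and additional factors, are a separate question.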